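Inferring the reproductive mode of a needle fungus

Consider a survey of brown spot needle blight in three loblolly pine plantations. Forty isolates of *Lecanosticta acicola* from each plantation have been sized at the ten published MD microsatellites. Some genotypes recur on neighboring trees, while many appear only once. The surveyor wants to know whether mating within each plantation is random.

Keep only one marker from each overlapping pair before defining clones or testing anything. In the reference assembly, MD1 contains MD11, and MD6 shares 66 nucleotides with MD10. The panel thus supplies no more than eight independent loci.

The standardized index of association is r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), summed over locus pairs and calculated from distances between isolates. Overlapping markers covary even under random mating, so importing all ten biases the result toward clonality. With equally variable markers, two fully redundant pairs out of 45 add about 0.04. This figure is theoretical, and incomplete association adds less. Clone correction leaves the bias in place, and larger samples make false rejection more likely.

Choose within each pair by scoring reliability, then completeness, then diversity. Rebuild genotypes from the eight retained markers, confirm that the genotype accumulation curve flattens, and clone-correct within plantations. Run poppr's `ia` with 999 permutations on full and corrected data, giving priority to the latter. Finally, exchange each chosen marker for its partner. Significance that requires both partners points to redundancy.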